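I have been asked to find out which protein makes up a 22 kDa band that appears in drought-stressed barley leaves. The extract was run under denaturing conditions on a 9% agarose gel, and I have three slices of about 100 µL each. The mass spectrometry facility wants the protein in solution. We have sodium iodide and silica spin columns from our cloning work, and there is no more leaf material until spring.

The identification depends on getting protein back off the silica. If I treat these slices like DNA, it will probably bind and stay there, perhaps because heating oxidizes it into crosslinked aggregates. So I must add fresh DTT to about 1% before I melt anything. Putting DTT only in the eluent would not rescue the sample.

Each slice gets 1 mL of 7.5 M NaI and 400 µL of 3.75 M NaCl, giving 5 M and 1 M for binding, with agarose at 0.6%. I will add the DTT and bring the pH just below 5, which helps a little with a protein this small. Then I will heat only until the gel dissolves, load in portions and rinse with absolute ethanol, since 70% would strip protein.

I will elute with 0.1% SDS in 20 mM Tris at pH 8 and tell the facility, so they can remove the detergent.

The size of the reductant's benefit is uncertain. I will first process a known amount of spare protein with and without it and compare the eluates by SDS-PAGE.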